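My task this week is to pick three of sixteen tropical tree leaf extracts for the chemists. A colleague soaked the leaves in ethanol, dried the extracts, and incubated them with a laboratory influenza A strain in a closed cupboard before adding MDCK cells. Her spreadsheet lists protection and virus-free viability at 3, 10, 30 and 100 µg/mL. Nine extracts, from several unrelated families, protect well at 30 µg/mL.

Numbers like these arise from everything ethanol pulls out of a leaf, which usually includes pheophorbide A from degraded chlorophyll. Tens of ng/mL can protect cells from an enveloped virus, and the cupboard doesn't rule that out. Several of my nine hits could be the same minor pigment, so sorting the spreadsheet won't do.

I'll get each extract's pigment content by HPLC at 650 nm with an authentic standard. Since other groups' findings conflict, I must also check its potency here, with three independent titrations matching her virus, cells and lighting. Those give me P(c) = c^h / (EC50^h + c^h), the fractional protection expected from pigment alone, where h is the slope.

If an extract were 0.2% pigment, 30 µg/mL would supply 60 ng/mL, and I would subtract P(60) from its measured protection. Should that prediction sit near 100%, I'd need a lower dose to see anything extra.

Among non-toxic extracts protecting above 80%, I'll send the three that most exceed prediction, provided the gaps survive both sources of error. Lower effective dose breaks ties, and I'll recheck after partitioning.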